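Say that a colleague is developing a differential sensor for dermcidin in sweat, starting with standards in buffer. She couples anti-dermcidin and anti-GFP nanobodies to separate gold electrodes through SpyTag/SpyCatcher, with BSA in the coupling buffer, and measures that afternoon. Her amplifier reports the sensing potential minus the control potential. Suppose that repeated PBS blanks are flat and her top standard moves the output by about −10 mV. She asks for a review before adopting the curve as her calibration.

The curve should be repeated, because part of that output may come from the control. On this anti-GFP surface, proteins that the nanobody does not recognize push the potential upward, although they seem to be gone after washing. BSA in the coupling buffer does not prevent this, and to the control, dermcidin is itself a nontarget protein.

Her amplifier cannot distinguish a fall at the sensor from a rise at the control. A rise of a few millivolts would be a large share of her signal. The flat blanks offer no reassurance on this point, since they never bring protein to either surface.

The main change is an overnight lysozyme soak, which quiets the control in buffer while sensing electrodes go on responding to target. She should proceed as follows.

1. Couple a new set of electrodes, and rinse them with coupling buffer followed by 1× PBS.
2. **Leave both sensing and control electrodes in 10 nM lysozyme in 1× PBS overnight at 4 °C.**
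3. Wash with 1× PBS and incubate for 15 minutes in a 1× PBS blank. Wash, then read the baseline in 0.001× PBS, logging each electrode separately.
4. Apply each standard at physiological ionic strength for 15 minutes at room temperature, mixing every 5 minutes. Wash and read in 0.001× PBS.
5. Run an unrelated protein over the sensing electrodes as well. Conditioned ones should barely move, whereas unconditioned ones can drop a few millivolts.
6. Look at both traces before taking their difference, and place the detection threshold three standard deviations beyond the mean control response.

The soak is unproven in sweat itself, so the separate control trace should stay in the design when she moves to real samples. For now, she should put a new set into lysozyme tonight and build the calibration from those electrodes tomorrow.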